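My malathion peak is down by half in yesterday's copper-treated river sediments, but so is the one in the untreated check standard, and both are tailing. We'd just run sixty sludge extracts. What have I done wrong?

Probably nothing in your sample prep. The check standard never saw copper, so the loss and tailing point to the GC, and sixty sludge extracts could easily have left the inlet dirty and active. Malathion is sensitive to that and often suffers before sturdier compounds do.

Fit a fresh deactivated liner and septum, and replace the inlet seal if your instrument has one. Trim 30 to 50 cm from the front of the column, or replace the guard column, then reinstall it at the correct depth and check for leaks. Avoid a long hot bake before doing this, since it can fix the residue in place. Run a solvent blank and two or three standards, allowing for slightly earlier retention times if you use SIM or MRM windows.

Yesterday's chromatograms offer a quick cross-check. If hydrocarbons or PCBs look normal while malathion tails, active sites are the answer. If everything tails, look for a poor column cut, incorrect installation or a leak. If maintenance only partly helps, trim another metre and clean the inlet body, then replace the column if necessary. A low but symmetrical peak afterward calls for a fresh standard, followed by a check of the detector or source.

Once the check standard passes, recalibrate as needed and reinject everything since the last passing check. Don't correct yesterday's numbers by a factor of two, because matrix can mask active sites and samples may have lost a different amount than the standard.

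Fine copper powder can also degrade malathion, though coarse, well-rinsed granules should cost little. On the repaired system, compare a standard with and without your copper treatment. If the treated one is well below 80%, check particle size, leftover acid and dose, then re-extract. Measuring malathion in an untreated portion or removing the sulfur by GPC are the fallbacks. For future sludge runs, put a check standard after every ten extracts, change the liner at the first sign of tailing, and run sediments first.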